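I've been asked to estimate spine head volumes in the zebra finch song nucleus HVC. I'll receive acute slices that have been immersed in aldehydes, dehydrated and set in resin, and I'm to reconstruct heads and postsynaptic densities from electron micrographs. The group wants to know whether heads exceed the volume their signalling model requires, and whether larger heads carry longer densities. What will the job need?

A quick table of volumes would pass off sizes in resin as sizes in the bird. In somatosensory slices from young mice, heads are about a fifth narrower with chemical processing than with high-pressure freezing, while density lengths show no detectable difference. That could be nearly a factor of two in volume. It isn't established in finches, and the picture varies from lab to lab, so I need to check before correcting.

The correlation worries me less. A shared multiplier can't alter it, though I can't take for granted that all heads change in proportion.

The volume requirement is where I could go wrong. I'll evaluate it with raw heads and with volumes multiplied by 1.81, holding the densities as traced. If I get one answer, I'll hand over the raw figures.

If I get two, I'll request tissue from several birds, half fixed and half frozen, and compare median head areas blind within each bird. That would reveal a preparation effect without telling me whether it's shrinkage or swelling. Until then, I'll give the group both answers.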